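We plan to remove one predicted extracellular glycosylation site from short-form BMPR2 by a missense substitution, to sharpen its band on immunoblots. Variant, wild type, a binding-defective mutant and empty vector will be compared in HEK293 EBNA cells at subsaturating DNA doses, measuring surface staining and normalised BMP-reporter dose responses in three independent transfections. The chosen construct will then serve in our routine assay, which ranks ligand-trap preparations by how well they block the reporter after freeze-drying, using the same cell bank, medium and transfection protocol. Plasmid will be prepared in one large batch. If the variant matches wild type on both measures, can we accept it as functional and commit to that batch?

Your substitution could do more than sharpen a band. Extracellular glycans can assist folding and export or contribute to ligand binding, and the replacement residue can have effects of its own. Surface staining tests delivery, while the reporter dose response tests whether the delivered receptor signals with normal sensitivity. Subsaturating DNA doses make it unlikely that excess receptor would conceal an important defect.

HEK293 cells also have their own type II BMP receptors, so a dead construct could appear to work on endogenous signalling alone. Your empty vector and binding-defective mutant address this directly, since a meaningful match is one in which variant and wild type both separate from those controls. The short form lacks the long cytoplasmic tail, but that is shared by your wild-type comparator and is the form you intend to use.

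A missing glycan might matter more in another cell type or under different culture conditions. However, you are keeping the same cell bank, medium and transfection protocol, so you are validating the receptor where it will work. Three transfections could miss a small sensitivity shift, but the traps act by sequestering ligand before it reaches the receptor, and every preparation will be read through the same construct. Such a shift could move absolute IC50 values a little while being unlikely to reorder them. Likewise, any effect of freeze-drying excipients on the cells would arise with wild type too, and has no evident reason to depend on this glycan.

Finally, a large plasmid preparation can differ from a small one in endotoxin or supercoiling, altering transfection efficiency. Using one batch makes that a constant across your rankings.

If the variant matches wild type as described, there is little risk that it will distort your assay. You can accept it as functional for this purpose and commit to the batch.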